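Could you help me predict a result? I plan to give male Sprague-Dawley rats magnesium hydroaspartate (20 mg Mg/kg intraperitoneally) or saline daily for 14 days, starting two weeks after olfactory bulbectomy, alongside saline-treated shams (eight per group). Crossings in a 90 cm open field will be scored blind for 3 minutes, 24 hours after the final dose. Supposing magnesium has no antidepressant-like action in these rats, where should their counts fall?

Their counts should fall with those of the saline-treated bulbectomized rats, well above the shams. Bulbectomy makes rats hyperactive in a novel open field, and this persists at four weeks, when you will be testing. Repeated antidepressant treatment reduces the hyperactivity, so an inactive treatment should leave it in place.

Magnesium can also cause sedation and muscle weakness, which could lower crossings and pass for an antidepressant effect. For that to happen here, the rats would have to be impaired a full day after their last injection. Your dose is about 0.8 mmol/kg, enough to raise plasma magnesium temporarily, but healthy kidneys clear the excess over a matter of hours. Sedation and neuromuscular depression require substantially elevated concentrations at the time of testing, and once-daily dosing leaves little opportunity for those to build up. Any drowsiness shortly after an injection should be long gone by 24 hours. The handling and repeated injections are shared by all three groups.

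The straightforward prediction therefore holds. Expect the magnesium group to average roughly 100% of the bulbectomized saline group's crossings, with both above the shams. With eight rats per group, the two bulbectomized means will differ somewhat by chance, and a few individuals may overlap the sham range, but there should be no systematic shift toward sham values.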